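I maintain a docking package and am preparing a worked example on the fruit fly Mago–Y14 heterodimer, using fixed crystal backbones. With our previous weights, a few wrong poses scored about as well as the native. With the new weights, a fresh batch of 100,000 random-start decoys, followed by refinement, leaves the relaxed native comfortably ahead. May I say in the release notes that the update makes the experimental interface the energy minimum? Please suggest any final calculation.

Hold that claim, since even a batch this large can overlook funnels deeper than the native and flatter your weights. Challenge them with replica exchange, whose temperature swaps free trapped poses to explore other interfaces. Launch four independent low-resolution searches, each at three temperatures ranging from mostly bound to mostly separated. Exclude the hottest level and interchain scores over +10, and refine the remainder and the native identically. Announce provisional success only when replicas repeatedly dissociate and rebind, the searches agree, and the native basin has clearly the lowest interface energy.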